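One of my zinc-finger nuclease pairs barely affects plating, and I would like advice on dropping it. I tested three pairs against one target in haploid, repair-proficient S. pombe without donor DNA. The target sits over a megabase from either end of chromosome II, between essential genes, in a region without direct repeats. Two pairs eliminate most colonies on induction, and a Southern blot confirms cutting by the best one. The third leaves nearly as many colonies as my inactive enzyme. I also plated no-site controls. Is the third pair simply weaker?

A hasty ranking from raw colony numbers would confuse differences in plating or general toxicity with cutting at the target. Once you normalize for those, the ordinary reading holds, and high survival means weak activity in these cells.

For each pair, calculate induced colony-forming units divided by uninduced colony-forming units. Divide this by the equivalent ratio from the no-site strain expressing that pair. Compare the replicate values with those of your inactive enzyme. If the third pair remains near one while the others stay well below it, drop it and carry the other two forward.

Good plating can conceal efficient cutting when the break is close to a dispensable chromosome tip. There, degradation can reach an inward repeat, and recombination provides a replacement end. Your target is more than a megabase from either telomere and has essential genes on each side, so no cell could survive that loss. The killing and cutting you see with the best pair also show that breaks here are lethal. You need neither a new site nor a different assay.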